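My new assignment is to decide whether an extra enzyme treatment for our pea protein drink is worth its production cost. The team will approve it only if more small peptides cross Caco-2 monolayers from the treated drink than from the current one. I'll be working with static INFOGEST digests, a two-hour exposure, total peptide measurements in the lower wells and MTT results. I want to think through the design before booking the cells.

Extra peptide in the lower wells only supports the expense if the barrier holds. Digests cleaned up at 10 kDa and diluted 1:10 can pull TEER, the layer's electrical resistance, down by two hours, typically with MTT still acceptable. We might pay for a process on the strength of a leak.

I'll therefore start from 3 kDa filtrates at 1:10, which are easier on the barrier. Larger peptides may stay behind, so I need before-and-after measurements for each drink to be sure that the ones we care about get through.

I can't assume that this will work for us, given that results are mixed across labs and certain foods fail anyway. Both drinks and a water digest will get a preliminary run on our cells. I'll read TEER at zero, one and two hours, divide the later readings by the first, and divide again by the corresponding ratios for medium-only wells given the same washes. Anything under 80% of control at either time, or in MTT, means more dilution and another test.

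I'll make the cost recommendation once both drinks pass at the same dilution with enough peptide recovered.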